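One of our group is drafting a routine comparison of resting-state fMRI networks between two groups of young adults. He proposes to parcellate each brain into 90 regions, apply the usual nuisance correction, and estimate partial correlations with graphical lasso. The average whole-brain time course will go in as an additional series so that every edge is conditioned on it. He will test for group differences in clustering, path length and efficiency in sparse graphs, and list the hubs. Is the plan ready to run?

The plan needs one important change: the whole-brain signal should be regressed out before fitting. In this kind of sample and parcellation, even with 24 motion terms removed, graphical lasso yields global metrics that correlate with head motion, prominently at about 5–25% density. His additional series will leave those correlations as they are. If one group moves more, he could mistake that for a difference in organization. Prior regression weakens the correlations. Denser graphs show only weak ones, although density alone does not remove them as fully.

He should proceed as follows.

1. Regress out linear and quadratic drift, white matter and cerebrospinal fluid signals, and the Friston 24 motion terms. Filter to 0.01–0.1 Hz.
2. Make a second copy of the data with the global signal regressed from every regional series. The region mean and the voxel mean both work, and the voxel mean can be used before or after filtering. Leave the extra node out of both copies.
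3. Fit graphical lasso to each copy, tuning every person's penalty to matched densities of 2–50% in 2% steps.
4. At the working density, correlate each metric with mean framewise displacement across people, and compute confidence intervals. This matters all the more if he changes atlas or scrubs volumes, where the benefit has not been demonstrated for graphical lasso.
5. If the plain fit's correlations are near zero with narrow intervals, regression is unnecessary for motion control. Otherwise, use it where it weakens them.
6. For whatever remains, try mean framewise displacement and mean brain-wide connectivity as group-level covariates. They help in full-correlation graphs, but whether they help here, or spare real effects, is an open question.

Regression can carry costs. In full-correlation graphs it shifts hubs above about 6% density and reportedly can distort group differences, so lower motion dependence is no assurance of a better network. I would approve the plan once it commits to reporting both versions, their remaining motion dependence, and any change in the hubs or the group effect.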